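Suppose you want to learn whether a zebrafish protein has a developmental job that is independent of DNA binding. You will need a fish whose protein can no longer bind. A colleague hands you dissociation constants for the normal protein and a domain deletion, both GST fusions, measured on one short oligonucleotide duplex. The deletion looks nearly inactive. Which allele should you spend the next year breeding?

Remember that your fish will make the protein without GST. In the tube, GST may have covered a fallback binding surface, crippling the deletion while sparing the normal protein. Your supposedly nonbinding allele could then bind DNA, and healthy fish would mislead you.

So before editing anything, remeasure both proteins with GST removed, or at least relocated to the opposite end. Try 20, 40 and 60 base pairs, because length can also overturn the verdict. We cannot say how often this happens. Choose that allele only if it fails to bind throughout.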